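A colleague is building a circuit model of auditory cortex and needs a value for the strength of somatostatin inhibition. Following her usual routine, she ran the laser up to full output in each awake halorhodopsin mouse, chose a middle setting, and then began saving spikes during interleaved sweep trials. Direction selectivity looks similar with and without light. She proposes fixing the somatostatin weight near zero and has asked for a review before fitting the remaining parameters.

First establish whether the cortex kept its original state through calibration. That requires comparing light-off firing rates, burstiness, and sound responses before any illumination, after calibration, and at the session's end. Her files begin after full-power exposure, so the null is unresolved and cannot fix the weight.

Heavy interneuron suppression can wipe out evoked responses and leave persistent bursting. Turning the laser down afterward may not undo this, and both trial types could then lack the recurrent activity that somatostatin cells normally restrain. This masking is inferred, the risk is unquantified, and other labs' experience is mixed, so she should test for it directly.

In unexposed mice, she should save a baseline, then increase brief, dim pulses in silence only until spontaneous firing clearly rises. The working target for 100 × (on − off)/off is 25–100%, as laser output alone does not measure silencing. She should repeat the sweeps at that setting and fit only sessions that pass the light-off comparison. The model must represent suppression as partial, so even another null would not justify a zero weight by itself.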